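A pulse of acid raises ATP in starved Zymomonas bacteria, but not in a mutant lacking the catalytic part of ATP synthase. The mutant seems an ideal blank. Yet for unknown reasons it also makes ATP poorly by other routes, so its flat trace can exaggerate the synthase's contribution.

A bacterial kinase controlling polysaccharide output offers a related trap. Changing its tail tyrosines to phenylalanine prevents their phosphorylation and lowers output, although simply inactivating the kinase raises it. The substitution probably breaks a contact between subunits too. Each mutant has lost more than its label says, making the named function seem more necessary than it is.

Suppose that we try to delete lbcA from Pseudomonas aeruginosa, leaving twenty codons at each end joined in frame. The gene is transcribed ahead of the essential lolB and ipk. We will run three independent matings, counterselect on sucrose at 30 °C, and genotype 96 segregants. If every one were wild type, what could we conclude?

Here, too, an inference rests on one alteration whose other effects are unmeasured. A stretch of DNA can both encode a protein and support the expression of later genes, and deleting it ends both services. The missing colonies are like the flat ATP trace, while lolB and ipk expression, like the kinase's subunit contact, is merely assumed to survive. We could thus declare a dispensable protein essential. Unlike those mutants, however, a dead segregant cannot be examined, so we need another allele.

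We could conclude only that this deletion is hard to recover. An intact frame does not ensure that essential neighbors are expressed. Indeed, limited evidence shows that lbcA, though resistant to in-frame deletion, can be replaced by the aacC1 gentamicin cassette, provided that it points in the operon's direction. Rescue by the cassette's promoter is a plausible but untested explanation. Make that replacement with the promoter included and no terminator, sparing lolB's translation start signals. Counterselect on sucrose plus gentamicin, verify that both vector and lbcA are gone, and retain the cassette.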